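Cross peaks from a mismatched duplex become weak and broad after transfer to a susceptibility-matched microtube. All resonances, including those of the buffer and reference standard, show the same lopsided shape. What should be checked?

Check the shimming, and before that look for a bubble under the plunger. The same lopsided shape on the buffer and reference signals means the field is inhomogeneous, since exchange or aggregation of the duplex would not distort every line alike.

A trapped bubble is the likeliest cause after this transfer. Spin the liquid down gently in a hand centrifuge, lower the plunger to the surface, and expel the air with a short, firm push and a slight twist. Leave a little liquid above the plunger face, around its sides, and secure it with Parafilm. Look again after equilibration at the measurement temperature, because cold samples release gas as they warm. Brief degassing usually stops bubbles returning.

Next check position and length. The liquid column must be centred on the coil using the depth gauge, allowing for the thick glass base. Aim for about 18 to 20 mm of liquid, roughly 280 to 300 µL in a 5 mm tube, as shorter columns are harder to shim. Also confirm that the tube and plunger are both matched to D2O, since versions for other solvents look similar.

Then reshim, starting from a good microtube shim file if there is one. Restrict gradient shimming to the liquid column so that it doesn't fit the edges, and begin with the low orders. A one-sided tail usually points to Z2, or Z4 if it is mainly at the base, so adjust those and reoptimise Z1. Retune the probe and recalibrate the proton pulse too.

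Judge each change on the reference line in a quick 1D, aiming for a symmetric peak about 1 to 2 Hz wide before repeating the 2D. If it won't come right, try another microtube in case this one is chipped, or return to a standard tube at 500 to 550 µL and make up for the dilution with more scans.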